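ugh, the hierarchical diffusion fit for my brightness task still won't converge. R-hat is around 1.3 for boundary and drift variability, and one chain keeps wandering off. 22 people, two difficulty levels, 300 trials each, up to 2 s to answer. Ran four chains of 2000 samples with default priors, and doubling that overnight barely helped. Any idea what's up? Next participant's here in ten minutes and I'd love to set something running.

My best bet is drift variability, which is weakly constrained and trades off with drift and boundary. Fix it at zero, along with any starting point and non-decision variability, and start four chains with 1000 warmup and 1000 retained samples. Drop RTs under about 200 ms first, and set target acceptance to 0.95 if you use NUTS. Save the old fit.

After your participant, check these in order:

1. If the stray chain's boundary and drift variability moved together, that supports the trade-off. Should you need variability to capture slow errors, estimate one group value with a tight prior.
2. If only a few people have bad R-hats, look for fast guesses or almost no errors. Add a 5% outlier mixture for guesses, and more informative drift and boundary priors for ceiling performance.
3. If group SDs stick near zero or you see divergences, use a non-centred parameterisation.
4. If more than a few percent of trials time out, model the 2 s cutoff, since the missing tail biases estimates.

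Aim for R-hat below 1.01 and effective sample sizes above 400, without discarding the stray chain. If it still fails, 300 trials each is enough to fit the simple model person by person.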